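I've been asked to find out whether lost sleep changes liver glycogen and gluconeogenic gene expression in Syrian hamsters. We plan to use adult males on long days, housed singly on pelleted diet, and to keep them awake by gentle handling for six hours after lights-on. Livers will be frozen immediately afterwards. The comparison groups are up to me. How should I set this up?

I'll be measuring a fuel store after changing how long an animal is up and able to eat. Anything that alters both the demand for energy and the opportunity to get it can drain or fill such a store, quite apart from the effect under study.

If my hamsters run short, glycogen should fall and I'd blame sleep loss for a fast. If they snack throughout, feeding could hide a real fall. Mice on this schedule can drop about 5% of their weight beside a full hopper, though laboratories disagree, and intake may stay flat or more than double. I can't assume either for hamsters.

So I'll pilot it. I'll weigh each animal at the collection hour on two baseline days and after treatment, and measure intake in handled and resting animals, accounting for crumbs, hoards and pouched food. If the handled ones eat extra, I'll match intake or take food from both groups, still watching weight, since eating more needn't mean eating enough. If weight drops, equal rations won't equalise the deficit. I'll then run fed sleepers, fed handled animals and fasted sleepers, tuning the fast to match the loss and recording whether they really sleep. That control is unvalidated, but I'll treat any liver change it reproduces as possibly metabolic.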